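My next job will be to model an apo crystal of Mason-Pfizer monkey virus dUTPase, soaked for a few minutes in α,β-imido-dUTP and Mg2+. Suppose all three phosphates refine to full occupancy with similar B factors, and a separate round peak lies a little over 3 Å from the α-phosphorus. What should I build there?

My first thought is a water molecule. Is there any reason to consider a product oxygen instead? That question arises in partly reacted co-crystals of this enzyme and analogue, where the leaving group fades and a peak appears within bonding distance of the α-phosphorus. For those, I would need dUMP coordinates from fully aged co-crystals, because the pose obtained by soaking misses the peak.

Here the β- and γ-phosphates are fully occupied. With a substrate fraction of 1, the product fraction is zero, so no choice of dUMP pose could contribute any density. The peak is also well beyond the length of a phosphorus–oxygen bond. Waiting days for another crystal would add nothing to this assignment.

I'll fit the intact analogue under normal restraints and place a water in the round peak. During refinement I'll look at its hydrogen bonds and B factor, as I do for other ordered solvent. The model will be substrate plus water.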